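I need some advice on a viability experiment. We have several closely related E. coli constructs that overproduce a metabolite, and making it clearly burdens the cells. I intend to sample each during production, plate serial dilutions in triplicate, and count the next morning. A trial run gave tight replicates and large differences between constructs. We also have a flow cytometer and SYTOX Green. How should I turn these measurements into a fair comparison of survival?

The most important change is to keep recounting until each construct stops producing new colonies. Product-stressed cells may take around five days to show up, and even close relatives can have quite different delays. A next-morning count rewards quick recovery, so it can put a construct with far more survivors at the bottom. Tight triplicates offer no protection because all three share the bias.

1. Grow independent cultures, including a control that expresses an inactive enzyme. Measure total cells/mL by cytometry when you sample.
2. Spread several dilutions on nonselective agar and retain them all, as a nearly empty plate may become your best one. Hold blank plates alongside to reveal contamination.
3. Give the plates one night at 37°C, then mark and tally the colonies. This number is preliminary, particularly if their sizes are uneven.
4. Transfer the plates to room temperature and prevent them from drying. Mark additions daily, allowing five days or more. End when all constructs have had two successive days with no additions.
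5. Choose plates with roughly 30–300 colonies at the end. CFU/mL equals colonies divided by the product of mL plated and the dilution, expressed as a fraction.
6. Divide CFU/mL by total cells/mL. Compare constructs on this culturable fraction, which should approach one for the control, and list recovery time separately.
7. Work out the overnight-to-final count ratio for each construct. Morning counts are usable for comparison only if those ratios roughly match.

Report SYTOX Green results as well, but do not substitute them for plating, since a cell with an intact membrane may never form a colony. Nor should you read slowness as a sign of good survival, because a slow construct can finish high or low.

Support for the five-day figure is thin. Confirm the plateau yourself for every new construct and culture age.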